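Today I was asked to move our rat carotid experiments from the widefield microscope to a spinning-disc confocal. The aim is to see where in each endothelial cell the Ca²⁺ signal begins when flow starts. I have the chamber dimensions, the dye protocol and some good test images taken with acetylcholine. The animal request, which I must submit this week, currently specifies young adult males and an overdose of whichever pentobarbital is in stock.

That request needs changing, because better optics cannot recover a signal lost at euthanasia. Pentoject can suppress nearly the whole flow response through dissection and rinsing, although Euthatal spares it. My acetylcholine images offer no reassurance: flow seems to make the endothelium release its own acetylcholine, and adding some would skip that step.

I will specify our approved CO₂ procedure, followed by femoral exsanguination. Little is known about other brands, so if an injection is unavoidable, I will accept a product only after its flow responses match those after CO₂ in a few rats.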